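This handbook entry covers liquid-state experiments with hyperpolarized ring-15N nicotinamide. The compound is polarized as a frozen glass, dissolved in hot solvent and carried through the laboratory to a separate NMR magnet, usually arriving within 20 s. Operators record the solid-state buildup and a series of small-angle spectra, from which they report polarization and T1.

1. Transfer in ordinary water at pH 12–13. Use 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. Neutral buffer looks safe given the pKa of 3.35, but low-field T1 is then only a few seconds. Lifetime keeps improving many units above the pKa.
2. Confirm the dissolved sample's pH, because survival depends on it. At pH 12–13, no protective additive or transfer magnet is needed.
3. Leave out D2O. It cannot rescue neutral transfer and can reduce T1 and polarization in base.
4. Keep base out of the stock, where it would hydrolyze nicotinamide to nicotinate.
5. Detect without neutralizing if possible. Otherwise, mix in pretitrated acid thoroughly at the magnet just before acquisition, since seconds in the stray field can cost most of the signal.
6. Correct for pulse losses with 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR the repetition time.
7. Compare neutral and alkaline transfers locally, because supporting data are sparse and other labs' results are mixed.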